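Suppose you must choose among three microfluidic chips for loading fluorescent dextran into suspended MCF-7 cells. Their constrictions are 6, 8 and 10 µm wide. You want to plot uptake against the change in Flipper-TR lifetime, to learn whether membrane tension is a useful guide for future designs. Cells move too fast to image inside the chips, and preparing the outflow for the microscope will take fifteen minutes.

**1. Why would the usual live imaging of the outflow spoil the plot?**

It comes too late. Compression adds around a tenth to the lifetime of cells fixed at one minute, but that gain disappears if fixation waits ten minutes more. Different chips could all look alike.

**2. What would a longer lifetime in fixed cells mean?**

The likeliest reading is that tension had altered lipid packing when the fixative arrived, with crosslinked proteins perhaps holding it there. A less favoured alternative is that fixative acts differently on swollen or porated cells, producing a difference that does not match live tension.

**3. How should you obtain the values to plot?**

Stain live, then confirm that cells in 0.5× PBS read longer than those in 1× PBS, both alive and fixed at the same time point. If so, fix each outflow one minute after compression in 4% paraformaldehyde for 15 minutes at room temperature. Treat unsqueezed controls identically. Plot uptake against squeezed lifetime divided by control lifetime, and judge the chips on that relative scale.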